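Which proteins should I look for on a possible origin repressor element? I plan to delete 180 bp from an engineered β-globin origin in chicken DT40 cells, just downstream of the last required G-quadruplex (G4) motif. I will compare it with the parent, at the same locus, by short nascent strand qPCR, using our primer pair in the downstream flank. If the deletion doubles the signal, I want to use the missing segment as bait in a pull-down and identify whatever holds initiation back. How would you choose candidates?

**Best answer:** First move the deletion construct's amplicon about 180 bp further into the flank, so that it lies as far from the last required G4 as the parent's does. Whether you have any repression to explain depends on that comparison.

Your present primers give an identical product in both lines, but the deletion pulls it closer to the motifs. With a shortened β-globin origin in DT40, reading a little under 200 bp closer gives about twice the signal. That could account for your whole reason for doing the pull-down.

Count the distance in each edited sequence, 3′ along the G-rich strand, using the same landmarks. Calibrate each pair on genomic DNA from its own line, because unequal efficiencies could also create a difference. Then measure the nascent strands with those pairs. Simply halving the old value won't do, since twofold is not a correction factor.

Expect most of the excess to disappear, and don't take a small remainder as proof of repression. Order the bait only if a clear gain survives at matched distance.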